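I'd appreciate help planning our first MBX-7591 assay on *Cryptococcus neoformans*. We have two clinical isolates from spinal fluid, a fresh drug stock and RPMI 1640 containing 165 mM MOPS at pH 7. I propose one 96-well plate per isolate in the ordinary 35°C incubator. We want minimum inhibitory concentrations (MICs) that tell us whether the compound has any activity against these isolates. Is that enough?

A single plate in air is the standard test, but it misses this compound's activity. In *C. neoformans* broth cultures, MBX-7591 works at around 2 µg/mL under 5% CO2 and does little in air. Your isolates need not follow that pattern, so measure each under both conditions.

Lay out two identical twofold series per isolate, keeping the drug dissolved and including drug-free and medium-only wells. Don't supplement with fatty acids, as oleic acid opposes the drug. Use one suspension for each pair, giving 1,000 cells/mL in 200 µL per well. Fit gas-permeable membranes, then split the pair between air and 5% CO2 for 72 hours at 35°C.

Score the lowest visibly clear concentration against that atmosphere's controls. Poor control growth or drifting pH calls for a repeat with pH-matched medium or another isolate. Otherwise, trust an MIC that is repeatedly at least four times lower in CO2, while values within twofold mean air will do for that isolate. Report both numbers, and pursue the compound if either is usefully low.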